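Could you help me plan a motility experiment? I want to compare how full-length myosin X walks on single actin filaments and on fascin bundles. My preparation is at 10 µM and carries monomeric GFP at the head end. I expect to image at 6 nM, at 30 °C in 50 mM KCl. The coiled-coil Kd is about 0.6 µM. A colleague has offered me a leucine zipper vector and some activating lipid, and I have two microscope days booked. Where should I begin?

What stands out is that your stock sits about seventeen times above Kd, so most chains are already paired. At total chain concentration C, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the paired fraction is 1 − M/C. That gives 84% in your tube and 2% at 6 nM. The second figure looks hopeless, but it applies only after re-equilibration, whose speed Kd does not tell you. Neither a guessed off-rate nor autoinhibition rules out runs, since you need only a minority of active dimers. Begin with the protein you have, without zipper or lipid.

1. Leave the stock at 10 µM, with no intermediate working dilution. Your tag is suitable, being monomeric and far from the tail.
2. Finish the chamber first. Attach the actin, block the surface, set the temperature and find focus.
3. Dilute to 6 nM in motility buffer containing 1 mM ATP and load immediately, noting the time. This step matters most, so repeat it for each chamber.
4. Record for a few minutes at 5–10 frames per second. Expect runs of roughly three seconds on either track. To resolve steps, lower ATP to about 2 µM.
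5. Plot runs per actin length per minute against time since dilution, moving to unbleached fields. This defines your usable window.
6. Load another chamber with a sample left standing at 6 nM. Fewer runs would support carryover of dimers from the stock. That explanation is unproven, and the dimer lifetime is unknown.

If runs vanish faster than you can load, turn to the zipper. Keep the complete antiparallel coiled-coil and put about twenty flexible residues between it and the zipper, since disturbing the geometry can slow the motor on bundles. Treat that construct as native only once its speed and steps match full-length protein on both tracks.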